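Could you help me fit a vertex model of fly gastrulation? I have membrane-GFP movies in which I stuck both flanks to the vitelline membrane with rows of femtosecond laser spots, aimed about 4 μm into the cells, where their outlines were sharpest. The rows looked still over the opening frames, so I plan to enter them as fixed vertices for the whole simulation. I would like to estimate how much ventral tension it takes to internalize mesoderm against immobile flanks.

Check those fixed vertices before fitting anything. A focus 2–5 μm below the tissue surface typically gives a bond that resists at first and then detaches. Your opening frames cannot reveal this, because even untreated flanks barely move then. If a flank came free, the model could invent extra tension to overcome a restraint that no longer existed.

1. Draw a kymograph across each row, covering all of invagination.
2. Mark when the treated cells resume ventral movement, separately for left and right.
3. Fix each row's vertices only until that frame, then free them or end the fit. One released side can be enough to permit internalization.
4. For flanks that stay put, prepare new embryos with the focus at the interface between epithelium and vitelline membrane, refocusing along its curve. Verify these too, since pulled tissue can tear away.

The depth rule comes from practical experience and cannot supply a release time. With both flanks truly held, expect constriction without internalization, so the event you hoped to fit may not occur.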